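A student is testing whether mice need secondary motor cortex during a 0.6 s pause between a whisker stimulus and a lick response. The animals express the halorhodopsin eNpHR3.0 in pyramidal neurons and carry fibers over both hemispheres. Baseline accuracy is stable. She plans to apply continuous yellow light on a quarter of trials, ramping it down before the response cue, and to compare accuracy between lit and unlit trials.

The plan is appropriate. Prolonged suppression is a concern when cortex is silenced by driving GABAergic neurons through ChrimsonR, because fast trains can leave inhibition that reaches into the following epoch. In that arrangement, one seeks the lowest effective pulse rate. Here, however, a chloride pump inhibits the pyramidal cells directly, and it needs sustained illumination. Sparse pulses would simply let firing resume. The student should keep the continuous light and the ramp, make the routine checks of suppression and rebound, include opsin-free controls, and compare accuracy as intended.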